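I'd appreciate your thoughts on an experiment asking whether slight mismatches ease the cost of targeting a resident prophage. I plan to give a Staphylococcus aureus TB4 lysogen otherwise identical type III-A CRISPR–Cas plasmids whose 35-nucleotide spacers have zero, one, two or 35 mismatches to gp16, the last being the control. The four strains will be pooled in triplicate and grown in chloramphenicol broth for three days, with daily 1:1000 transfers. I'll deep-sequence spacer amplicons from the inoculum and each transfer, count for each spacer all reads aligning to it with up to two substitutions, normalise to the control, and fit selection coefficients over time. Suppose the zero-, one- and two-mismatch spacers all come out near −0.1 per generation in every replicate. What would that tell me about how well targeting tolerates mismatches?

Let's follow a cell carrying the one-mismatch spacer. After each dilution it grows for about ten generations, paying whatever cost occasional gp16 transcription provokes, then waits in stationary phase. It could escape by losing CRISPR function, but escapers would need to become common within 30 generations, and we would then see the decline flatten. A sustained −0.1 argues against that dominating.

Now we follow its spacer into the analysis. The read matches its own reference, but it is also within two substitutions of the perfect spacer and, if the mismatches are nested, the two-mismatch spacer. We count it for all three, and the same happens to reads from the other two strains. Only the control stays distinct. We have therefore fitted one summed population three times, and the coefficients will agree in every replicate whatever the individual costs. With non-nested mismatches, the counts still overlap heavily.

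Does anything survive? A slope of −0.1 over 30 generations means roughly a twentyfold fall. If we started evenly and one variant were cost-free, the sum would level off near a third of its starting ratio. So a sustained fall that large suggests all three carry some cost, but one could be −0.07 and another −0.2.

We therefore can't conclude that mismatches leave the cost unchanged, because the counting rule produces that equality. We should reassign the existing reads uniquely, using exact matches with good base quality at the distinguishing positions, and refit. Those separate slopes will tell us how well mismatches are tolerated.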